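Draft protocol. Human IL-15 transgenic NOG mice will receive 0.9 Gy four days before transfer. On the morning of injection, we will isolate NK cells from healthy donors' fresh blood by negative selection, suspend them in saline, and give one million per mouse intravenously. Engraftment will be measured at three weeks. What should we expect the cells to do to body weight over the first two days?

Comments. Living cells are changing environments, and any state acquired beforehand can travel with them. NK cells expanded on feeders with IL-15 and IL-21 can make such mice lose weight within 48 hours, probably through lingering activation. That is why those cultures should finish with two to four cytokine-free days.

Such carryover requires a period of stimulation, however, and these cells go from blood to mouse in one morning without any. Expect little or no early weight loss from the cells. A rest would have no culture-induced activation to reverse, so proceed as drafted.

1. Check purity and viability after isolation.
2. Inject promptly, with no intervening culture.
3. Follow routine weighing and approved humane endpoints.
4. Count human CD45⁺CD56⁺ cells at three weeks.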